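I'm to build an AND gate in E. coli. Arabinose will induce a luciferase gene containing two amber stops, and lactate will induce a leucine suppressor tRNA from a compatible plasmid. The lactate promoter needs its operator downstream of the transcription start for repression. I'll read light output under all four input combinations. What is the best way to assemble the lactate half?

Regulation here leaves a trace in the transcript: whatever I put behind this promoter acquires extra bases in front. An mRNA can often carry those harmlessly, but an RNA that works through its shape and ends may not, and host trimming is no certainty.

For this suppressor, an attached operator can mean complete loss of function. Why RNase P doesn't suffice is an open question. My gate would read off in all four states, and I might discard two sound promoters.

So I'll build the cut into the RNA. After the operator comes a hammerhead ribozyme, which revives the suppressor by cleaving immediately ahead of its first nucleotide. The mature tRNA follows seamlessly, with its first several bases paired to the ribozyme's 5′ arm, and then come a processable trailer and a terminator. I prefer this to a native leader, which remains untested. I'll verify it against a ribozyme-free cassette, holding arabinose on and switching lactate.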